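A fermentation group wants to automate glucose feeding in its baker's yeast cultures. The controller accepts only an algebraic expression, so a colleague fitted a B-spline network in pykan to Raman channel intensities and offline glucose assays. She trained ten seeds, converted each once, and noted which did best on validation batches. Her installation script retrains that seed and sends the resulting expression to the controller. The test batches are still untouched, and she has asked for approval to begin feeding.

The script could install an expression that nobody has evaluated. Conversion chooses a function for every edge and fits its constants, and this appears to magnify floating-point differences. Neither a fixed seed nor a single thread ensures the same outcome. Approval should wait for the following work.

1. Send the entire calibration set through the pruned network directly before conversion, since pykan's cache may hold only the last mini-batch. Afterwards, refit all constants together for about 200 steps with the sparsity penalty off. This can improve accuracy, but failures remain possible.

2. Most importantly, add identical reruns to the ten seeds. Take at least three, including the poorest and the proposed winner, and run each about six times, using both one process and new ones. Verify that the networks agree, so that any remaining scatter comes from conversion. Write each expression to disk immediately.

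3. On validation batches, tabulate network accuracy, accuracy of the expression as printed, term count and fidelity. With expression predictions e and network predictions n, fidelity is 1 − Σ(e − n)²/Σ(n − mean(n))². It separates faulty copying from faulty modelling.

4. Discard expressions below roughly 0.5 and log them as failures. This cutoff rests on little evidence and catches only collapses. Even high fidelity can accompany a meaningful loss of glucose accuracy.

5. Commit to one expression, then open the test batches. Document its coefficients, seed and test score, with medians, ranges and failure counts given separately within and between seeds. Install that saved expression and remove retraining from the script.

She should also train with Chebyshev, power or Gaussian radial edges, especially as individual channels tend to convert less faithfully than latent scores. Such a network is itself a formula, though possibly a longer one. She should pick the basis by cross-validation, seed before initialising weights, and scale inputs to [−1, 1] from training ranges, clipping and flagging anything outside.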